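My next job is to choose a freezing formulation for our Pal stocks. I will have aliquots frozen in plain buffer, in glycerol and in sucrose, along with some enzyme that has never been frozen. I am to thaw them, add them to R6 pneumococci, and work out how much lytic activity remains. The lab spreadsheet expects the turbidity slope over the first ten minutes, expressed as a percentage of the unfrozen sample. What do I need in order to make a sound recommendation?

That spreadsheet would give nearly zero both to an aliquot that never lyses cells and to one that starts late. Pal can start very late. When its non-catalytic cysteines are changed to serine and there is no reductant, pneumococci stay turbid for an hour or more and then clear quickly. At least one such mutant reaches roughly wild-type killing by three hours. It isn't established that freezing produces the same behaviour, so I need to check before writing down a total loss.

First, I will put every sample into the reaction at 5 μg/ml in phosphate buffer at pH 6.8 and 37°C. Dose and buffer both affect the lag, so I will match the final reaction mixtures, including whatever carries over from the formulations. Cells in that same mixture without enzyme will be read for the whole run, since they lose turbidity on their own.

Next comes the step that could change my answer most. Any sample still flat at ten minutes stays in the reader. I will follow it for three hours, which is enough for the slow cysteine mutants, and record any drop through to its end. If it sinks well below the enzyme-free cells, the ten-minute method is missing activity. If it never does, I will write that there was no lysis in three hours at 5 μg/ml.

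Then I will correct for the control's decline, keeping the raw curves in view because the correction can distort the final values. I will fit each completed curve to a Boltzmann sigmoid and take the maximal rate from its steepest point. The lag is the time at which the tangent there meets the starting level.

I won't simply substitute a three-hour endpoint, because a badly delayed sample could then look as good as fresh enzyme. I will report both numbers for each formulation and recommend the one that stays closest to unfrozen Pal in lag and in maximal rate.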